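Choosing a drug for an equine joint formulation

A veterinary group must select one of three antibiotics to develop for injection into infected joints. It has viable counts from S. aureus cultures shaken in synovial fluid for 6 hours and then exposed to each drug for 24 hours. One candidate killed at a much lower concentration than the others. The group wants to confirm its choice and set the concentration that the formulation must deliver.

Such counts come from bacteria that have been aggregating since inoculation. Starting at 10^5 CFU/ml, with shaking at 200 rpm and 37°C, aggregates reach 5–30 µm in roughly 6 hours and become visible by roughly 9. The existing ranking therefore probably describes microscopic aggregates. Infected horse joints can also contain visible clumps, which may respond differently, so selecting the apparent winner is premature.

1. Establish local timing by imaging pilot cultures around the sixth hour. Laboratories disagree, and some setups produce clumps within 2 hours.
2. Treat one series when most cells occupy 5–30 µm aggregates and no clumps are visible. Treat another once clumps appear. Use an equal volume of double-strength drug in synovial fluid.
3. Disperse and count parallel wells at each dosing time, and match comparison inocula to those loads.
4. After 24 hours, disperse and plate the treated cultures to find the concentration killing 99.9% of the load at dosing.

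Rank the candidates separately for each size. If the formulation must cover both, carry the higher required concentration into further testing.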